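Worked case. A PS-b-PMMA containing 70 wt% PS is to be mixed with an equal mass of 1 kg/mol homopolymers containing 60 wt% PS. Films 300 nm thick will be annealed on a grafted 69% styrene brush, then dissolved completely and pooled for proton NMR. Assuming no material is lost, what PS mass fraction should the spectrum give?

A large share of very short chains next to a wall raises the possibility that the film will not arrange itself as the pure polymer would. Such chains probably concentrate at the boundary and alter the preferred orientation. In blends of this kind, cylinders lie horizontally on a brush that would stand neat ones upright, which misleads any measurement that assumes their direction.

That error requires a measurement sensitive to where the chains sit. Here the entire film goes into solution, erasing both orientation and any enriched layer, while the grafted brush stays on the wafer.

The ordinary mass balance therefore holds. The copolymer contributes 0.5 × 0.70 and the homopolymers 0.5 × 0.60. After converting the NMR mole ratio to mass, expect a PS fraction of 0.65.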